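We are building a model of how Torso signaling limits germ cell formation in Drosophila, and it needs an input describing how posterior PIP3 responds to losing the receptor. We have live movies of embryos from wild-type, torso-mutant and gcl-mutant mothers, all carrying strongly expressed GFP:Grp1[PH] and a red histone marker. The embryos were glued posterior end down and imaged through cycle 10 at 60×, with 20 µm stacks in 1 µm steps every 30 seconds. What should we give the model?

The input follows from what makes a pixel bright. After allowing for detector offset, write rim intensity schematically as M = kC(a + P + N). Here k is detection efficiency, C is free sensor, a is cytoplasmic spillover, P is binding to PIP3, and N is other binding.

Removing Torso should reduce P, but N need not fall. Strongly expressed Grp1[PH] in fact stays enriched at the poles without Torso, and can appear to spread. Binding to other lipids when PIP3 is scarce is one untested explanation, alongside membrane folding and Torso-independent PIP3. A pole-to-trunk ratio could therefore give your model no effect, or the wrong sign.

Cytoplasm in the same bud reports roughly kC, so dividing by it leaves a + P + N. The genotype difference in P also depends on time. GCL already degrades Torso in wild-type buds, leaving little to lose. Expect a mutant decrease at cycle 10 metaphase that may be undetectable 150 seconds earlier. These facts dictate the procedure.

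1. Set cycle 10 metaphase to zero in each movie, retaining the preceding 300 seconds.
2. Segment each bud and nucleus in three dimensions.
3. Define cytoplasm as eroded bud minus nucleus, and membrane as dilated bud minus eroded bud, covering the visible rim.
4. Retain membrane pixels above 105% of mean perinuclear cytoplasm.
5. Calculate R = mean membrane / mean cytoplasm from raw intensities, then average buds per embryo per frame.
6. Plot the full curves and compare embryos by Mann–Whitney test at metaphase, chosen beforehand.

Confirm that gcl mutants read high. Vary the threshold, which inflates weak ratios, and analyze a general membrane marker identically, since a matching change would suggest geometry.

Give the model R over time as a relative readout. Division does not remove N, so R is no concentration. The timing rests on one sensor and few embryos, so recheck it with weaker expression before fixing parameters.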